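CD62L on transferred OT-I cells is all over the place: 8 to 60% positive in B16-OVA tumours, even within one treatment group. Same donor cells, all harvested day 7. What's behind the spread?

The likeliest cause is uneven CD62L shedding during processing. ADAM17 removes it within minutes in warm or stressed cells, so small differences in handling can produce that spread. First plot percent positive against harvest order, tumour weight and OT-I count, which may separate these possibilities without another mouse.

1. Shedding or enzymatic cleavage would make the samples that waited or digested longest lowest, with endogenous CD8 cells falling in parallel. Keep tissue on ice, stagger identical digests of about 20 minutes, avoid dispase, and include 10 to 25 µM TAPI-1 from collection to staining. Stain fresh, before any peptide stimulation or freezing.

2. Blood or lymph node contamination would explain the high values, since most intratumoral effectors should be CD62L low by day 7. Flank tumours can engulf the inguinal node, so look for excess B cells and naive CD44-low endogenous T cells. Dissect the node away, and exclude circulating cells by injecting 3 µg of labelled anti-CD45 intravenously three minutes before culling.

3. Too few or wrongly gated events would make the sparsest samples the most erratic. Aim for at least a few hundred live, single OT-I cells, identified by congenic marker with a dump channel, and set the gate with an FMO.

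4. Real variation is plausible if CD62L tracks tumour size or infiltration. Tumours that lose OVA stimulate OT-I less, so CD62L-high samples should also be lower for PD-1. Randomise by tumour volume at transfer and keep the line under selection before implanting.

The most direct test is to spike congenically distinct or dye-labelled naive splenocytes into each tumour before digestion, keeping an aliquot on ice. If their CD62L varies with that of the OT-I cells, processing is responsible. If it stays uniformly high, look to the other three.

Should it remain unreliable, dissociate mechanically in the cold, which works well for B16, or use TCF1 with TIM-3 to identify stem-like cells.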